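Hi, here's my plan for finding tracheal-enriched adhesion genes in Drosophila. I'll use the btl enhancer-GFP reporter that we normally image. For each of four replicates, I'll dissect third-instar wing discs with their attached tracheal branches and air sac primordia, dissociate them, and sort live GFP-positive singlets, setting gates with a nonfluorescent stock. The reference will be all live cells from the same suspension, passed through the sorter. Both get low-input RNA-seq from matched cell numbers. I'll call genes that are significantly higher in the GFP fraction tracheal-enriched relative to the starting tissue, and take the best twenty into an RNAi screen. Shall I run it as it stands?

What does this sort depend on? The reporter has to mark tracheal cells within the dissected material. I know btl is also active in some other cells, such as embryonic midline glia. Those aren't in a wing disc preparation. The neighboring myoblasts use the other FGF receptor, Heartless. You also image this reporter routinely, so a large unexpected GFP population would probably have been noticed.

Will the tracheal cells survive dissociation? Much of the larval trachea consists of large cells attached to cuticle, and those could be hard to recover. But the air sac primordium and nearby branches contain small, dividing cells at this stage. I expect those to sort reasonably well. The list may lean toward them, and they are still tracheal.

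Could handling create false enrichment? Dissociation does induce stress genes. Here both fractions come from one suspension, and both pass through the sorter. Cell numbers are matched too. Most handling and amplification effects should therefore be shared. What about myoblasts stuck to tracheal cells? The singlet gate should remove most of those pairs. A few stragglers would hardly make myoblast genes look enriched against a reference already full of myoblasts.

Does it matter that the reference contains tracheal cells? That shrinks fold changes somewhat. But disc epithelium and myoblasts far outnumber them, so there is plenty of room to see enrichment. It is also exactly the comparison you say you will report. Adhesion genes expressed equally in disc and trachea will be missed, which suits your aim.

Is the evidence enough for choosing twenty candidates? Four replicates should reveal the strong differences, and the RNAi screen will test function. I am fairly confident the design is sound. Yes, run it as it stands, treating the two fractions from each suspension as a pair in the analysis.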